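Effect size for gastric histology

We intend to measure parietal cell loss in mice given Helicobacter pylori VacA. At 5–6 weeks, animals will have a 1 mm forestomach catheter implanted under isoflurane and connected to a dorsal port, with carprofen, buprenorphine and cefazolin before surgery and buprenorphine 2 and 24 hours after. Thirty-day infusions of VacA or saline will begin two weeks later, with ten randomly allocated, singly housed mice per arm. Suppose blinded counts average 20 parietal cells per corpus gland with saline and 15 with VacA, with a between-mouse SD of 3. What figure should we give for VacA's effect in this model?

Report a loss of 5 parietal cells per corpus gland, or 25% relative to saline, with a 95% confidence interval of about 2.2 to 7.8 cells.

The mouse is the experimental unit. With ten per arm and an SD of 3, the standard error of the difference is 3 × √(2/10), or 1.34. Multiplying by 2.10, the t value for 18 degrees of freedom, gives a margin of 2.8 cells. The standardized difference is about 1.7, and p is approximately 0.002.

Could lingering pain, stress or weight loss from surgery account for part of the loss? It would have to affect the VacA arm more, or substantially alter the response to the toxin. Mice given analgesia generally recover from such surgery within about a week, and these have two weeks before infusion and over six before histology. Both randomized arms also share the operation, drugs, catheter and housing, so any residual effect is already in the saline mean of 20. The 25% reduction stands as VacA's effect in this model, without adjustment.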